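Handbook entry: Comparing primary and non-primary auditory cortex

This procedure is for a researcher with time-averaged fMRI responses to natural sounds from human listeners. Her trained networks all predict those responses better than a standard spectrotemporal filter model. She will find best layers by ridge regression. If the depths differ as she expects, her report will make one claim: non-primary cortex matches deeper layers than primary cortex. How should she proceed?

Best-layer depths arise from scoring every layer against brain responses with a chosen metric. That choice matters when naming exact layers or ranking non-primary regions, because regression and representational similarity analysis agree only weakly on assignments, although each replicates closely in group averages. Her claim is just the primary versus non-primary ordering, which both metrics give for trained networks that beat the spectrotemporal baseline. Her regression analysis is therefore sound.

1. Predict each voxel from each layer's time-averaged activations with cross-validated ridge regression, so that overfitting is not rewarded.
2. Keep the layer with the highest noise-corrected explained variance, which allows for measurement noise in the voxel.
3. Take the median across each region's voxels, so that a few odd voxels cannot dominate.
4. Express depth from 0 to 1 and average across listeners, putting networks of different lengths on one scale.
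5. Test non-primary against primary depth, paired within network, so that each network is its own control. If the difference appears, report the ordering as planned.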